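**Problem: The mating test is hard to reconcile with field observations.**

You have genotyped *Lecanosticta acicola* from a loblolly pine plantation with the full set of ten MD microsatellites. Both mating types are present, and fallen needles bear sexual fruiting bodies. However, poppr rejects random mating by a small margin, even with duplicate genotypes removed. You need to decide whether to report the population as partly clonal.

**Check first:** Two stretches of DNA are each being counted twice. MD11 is nested in MD1, and MD6 shares 66 nucleotides with MD10, so the panel covers no more than eight independent loci. The permutation test separates these partners although meiosis almost never does. With similarly variable markers, two fully redundant pairs among ten add about 0.04 to the standardized index of association, r̄d. Clone correction leaves this bias in place, and adding isolates makes a false rejection more likely.

**Remedy:**

1. Confirm the positions by aligning primers or flanking sequences to an assembly. If you have none, cross-tabulate alleles and run `pair.ia` on provisionally clone-corrected data. A constant size difference suggests one repeat scored twice. Outstanding pairs do not prove linkage, so present removals based on them as a sensitivity analysis.
2. Retain MD1 or MD11, MD6 or MD10, and the remaining six markers. This is the essential correction. Choose by scoring reliability, then completeness, then diversity.
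3. Return to the complete isolate list and rebuild multilocus genotypes from those eight markers. Check that the genotype accumulation curve flattens, and then clone-correct.
4. Run `ia` with 999 permutations on the full and corrected sets, giving priority to the corrected one.
5. Repeat using the other member of each pair. The verdict should not change.

**Reading the outcome:** Significance that appears only when both partners are included points to redundancy. If it persists with eight markers, partial clonality is possible, but so are mixed lineages and recent admixture. Test within lineages if you have enough isolates, and use genome-wide SNPs to support statements about ancestry.

**Limits:** The overlaps come from a single assembly, and the 0.04 is calculated rather than measured. Incomplete association adds less. Comparing your eight-marker and ten-marker runs will show how much it matters in your plantation.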